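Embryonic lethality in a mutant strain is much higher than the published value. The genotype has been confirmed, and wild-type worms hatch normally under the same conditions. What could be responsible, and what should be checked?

The likeliest cause is a difference in genetic background, provided that your assay really matches the published one. Normal wild-type hatching doesn't exclude conditions that affect only the mutant.

1. Your stock may carry an extra mutation, particularly if it is defective in DNA repair, or the published stock may have carried a suppressor. Thaw an early freeze, or outcross four to six times and score several independent homozygous lines.
2. The allele may be temperature sensitive. Measure the actual incubator temperature and compare 15, 20 and 25°C.
3. The generation may differ. Homozygotes from heterozygous mothers can be maternally rescued, and some mutants worsen over generations, so match the paper's pedigree and allele.
4. Scoring may differ. Slow embryos and unfertilised oocytes can be mistaken for dead eggs, and lethality can vary with maternal age. Score whole broods and recheck eggs at 48 hours.
5. A balancer may still be present. Translocation heterozygotes produce many dead aneuploid embryos, so check the mothers' markers. Occasionally a balancer may matter even after it has segregated away, as with nT1 in mus-81; him-6 and slx-1; him-6, for unknown reasons. If nothing hatches from balancer-derived homozygotes, rederive them with a different balancer or from unbalanced heterozygotes before blaming the genotype.

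Start by scoring about ten broods each from your stock, an early freeze and wild type, under the paper's exact conditions. If the discrepancy survives that and outcrossing, request the authors' strain and test a second allele or a rescuing transgene. Agreement between independent alleles would justify trusting your own value.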